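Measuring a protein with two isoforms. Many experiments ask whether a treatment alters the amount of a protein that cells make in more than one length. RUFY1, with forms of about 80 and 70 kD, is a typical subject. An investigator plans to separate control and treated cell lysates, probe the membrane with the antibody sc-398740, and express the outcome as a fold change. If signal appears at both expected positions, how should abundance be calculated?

Migration indicates a protein's size, and unrelated proteins of similar size can bind the same antibody. In HeLa lysates, the 80 kD band detected by sc-398740 is long-isoform RUFY1. The 70 kD band is non-specific and is still present after RUFY1 knockdown.

Summing the bands therefore biases the comparison. If the long isoform gives signals C and T in control and treated samples, and the lower band adds a constant B, the sum yields (T + B)/(C + B). For any real change, this lies closer to one than T/C does, and further replicates do not remove the bias.

The short isoform is nevertheless real, and another antibody can detect it genuinely. For sc-398740, behavior outside HeLa is untested, so the lower band is omitted in other lines as well unless knockdown removes it.

To calculate abundance, integrate only the 80 kD band, subtract local background, and normalize to α-tubulin. Divide the treated value by the control value, and label the quotient long-isoform RUFY1.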